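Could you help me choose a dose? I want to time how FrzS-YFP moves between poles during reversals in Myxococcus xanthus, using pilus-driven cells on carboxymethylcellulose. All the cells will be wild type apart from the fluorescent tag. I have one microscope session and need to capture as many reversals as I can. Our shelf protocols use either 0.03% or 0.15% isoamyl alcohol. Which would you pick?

Use 0.15%. Wild-type reversals reach their plateau there, so you will have plenty of events to time. Strong stimulation becomes a trap when a strain has lost a brake such as the FrzE receiver domain, because that mutant stops reversing at high doses and seems to lack an activator. Your cells have an intact pathway, so there is no reason to divide the session among several doses. Confirm that they move, ignore stick-slip jerks with no pole switch, and spend the whole session at 0.15%.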